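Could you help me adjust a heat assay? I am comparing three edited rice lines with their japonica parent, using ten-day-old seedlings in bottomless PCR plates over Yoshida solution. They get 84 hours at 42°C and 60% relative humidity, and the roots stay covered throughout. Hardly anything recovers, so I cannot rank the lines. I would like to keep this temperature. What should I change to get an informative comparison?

Most people would lower the humidity to cool the leaves, but that will probably kill more plants. Over days of heat, shoots can lose water faster than even submerged roots supply it. Add a near-saturated treatment alongside your 60% one, and expect better survival there. Pilot both, since cultivars may respond differently, and adjust the duration until survival is partial. Then compare each line with the parent under both conditions. An edge that diminishes in humid air implicates water retention, while whatever edge is left suggests another defense.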